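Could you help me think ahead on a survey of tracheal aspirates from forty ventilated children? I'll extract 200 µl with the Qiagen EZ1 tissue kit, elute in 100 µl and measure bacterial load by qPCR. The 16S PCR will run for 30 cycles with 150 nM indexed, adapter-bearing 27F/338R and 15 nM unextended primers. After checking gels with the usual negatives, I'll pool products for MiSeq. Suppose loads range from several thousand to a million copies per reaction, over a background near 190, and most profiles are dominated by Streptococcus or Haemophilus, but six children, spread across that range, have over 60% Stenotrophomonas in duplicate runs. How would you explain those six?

Stenotrophomonas is a familiar reagent contaminant, so I would first ask whether the kit or PCR mix could supply that much of it. A background near 190 copies is roughly 4–6% of a sample containing three to five thousand, and about 0.02% of one containing a million. Even if the whole background were Stenotrophomonas, it would fall far short of 60%, and a sensitive PCR amplifies the sample's DNA along with it. Reagent DNA would also be most prominent in the weakest samples and fade as load rose. Your six span the range, while other children processed with the same reagents have different dominant organisms. Agreement between duplicates also argues against a chance amplification event.

The organism fits the setting, since S. maltophilia forms biofilms on endotracheal tubes and is favoured by prolonged ventilation and broad-spectrum antibiotics, especially carbapenems. Whether it is colonising or causing infection depends on the clinical findings. I would conclude that these six children really have Stenotrophomonas-dominated tracheal communities.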